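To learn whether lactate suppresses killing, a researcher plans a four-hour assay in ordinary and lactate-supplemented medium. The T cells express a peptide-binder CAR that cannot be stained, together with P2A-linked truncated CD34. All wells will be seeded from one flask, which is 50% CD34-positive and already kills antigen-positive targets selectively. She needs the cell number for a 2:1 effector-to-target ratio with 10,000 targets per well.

A well receiving N cells with marker-positive fraction f contains N × f transduced cells. If each carries an average amount q of receptor, the starting receptor dose is N × f × q. Between two conditions, the dose ratio is therefore:

(N₁ × f₁ × q₁) / (N₂ × f₂ × q₂).

When the conditions use different constructs, q need not cancel. One may produce CD34 with almost no CAR, and an unstainable receptor then needs an anti-CD3ζ blot before normalization.

Here, every well draws from the same functional culture. Both f and q are identical at plating and cancel, leaving N₁ / N₂. Equal cell numbers give equal starting doses, so ordinary marker-based counting is sufficient and no blot is needed.

For an effector-to-target ratio R and target count T, set N × f = R × T. This gives:

N = R × T / f = 2 × 10,000 / 0.50 = 40,000.

She should plate 40,000 total T cells per well, include target-only controls in each medium, and compare specific killing as usual.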